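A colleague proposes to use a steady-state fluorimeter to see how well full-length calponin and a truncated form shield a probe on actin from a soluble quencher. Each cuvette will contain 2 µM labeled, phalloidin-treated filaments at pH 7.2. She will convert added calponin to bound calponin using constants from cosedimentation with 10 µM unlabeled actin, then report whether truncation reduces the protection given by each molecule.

The conversion from added to bound protein is the step to revise. If the truncated form binds less in the cuvette than calculated, it will seem to protect poorly even if each bound molecule works normally.

Such a gap exists for a short cardiac myosin-binding protein C fragment at pH 8.0, whose binding to dilute, labeled, stabilized actin is roughly half that forecast from more concentrated, untreated filaments. It is not established for calponin or at pH 7.2, so she needs to check her own system. Checking only the full-length protein would not do, because related constructs can differ in whether the forecast holds.

She should cosediment both forms from mixtures identical to those in the cuvettes, at the same temperature and over the entire titration. A 100 µl sample provides as much actin as 20 µl at 10 µM. At this pH she should also look for bundling at high binding ratios.

I recommend proceeding, with protection plotted against the molar ratio of bound calponin to actin in those pellets.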